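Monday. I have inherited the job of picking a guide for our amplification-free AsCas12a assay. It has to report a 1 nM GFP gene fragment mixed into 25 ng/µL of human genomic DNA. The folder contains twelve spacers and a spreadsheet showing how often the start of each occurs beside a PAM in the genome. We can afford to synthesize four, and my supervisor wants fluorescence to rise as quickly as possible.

Sorting that spreadsheet won't be enough. It counts places where the enzyme might stall, but equally common decoys can slow one guide severalfold more than another. I need the composition of guide bases one to eight, counting from the PAM. I'll order those with at least five A or G bases, preferring low GC, since they usually resist background best. Pyrimidine-heavy seeds go last, particularly those full of U. The trend has exceptions and thin support, so I'll time all four in human DNA and keep whichever reaches half its control-subtracted plateau first.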